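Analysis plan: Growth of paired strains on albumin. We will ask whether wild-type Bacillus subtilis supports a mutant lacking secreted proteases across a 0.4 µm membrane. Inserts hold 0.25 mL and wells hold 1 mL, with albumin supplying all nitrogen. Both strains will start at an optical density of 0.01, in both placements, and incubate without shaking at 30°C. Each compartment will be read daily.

Analyse yield against the starting mutant fraction of the whole connected volume, keeping the placements separate. That fraction is mutant density times mutant volume, divided by the sum of those products for both strains. It equals 0.2 with wild type below and 0.8 with wild type above.

We expect rescue in the former and possibly no measurable growth in the latter, because abundant mutants remove the nutrients that producers need to multiply. Pooling placements as replicates would conceal this difference.

Because placement and ratio change together, we will add fractions from 0 to 0.9 with wild type always below, at low and high albumin. This also tests our expectation, which may not generalise: other laboratories' results are mixed, and some organisms do as well or better in mixtures.

Incubation will last nine days initially and extend until each mixture plateaus. The primary outcome is total biomass across compartments. The secondary outcome is final mutant fraction divided by initial fraction. Wild type facing uninoculated medium will control for dilution, and glutamate pairings will verify that both strains can grow.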